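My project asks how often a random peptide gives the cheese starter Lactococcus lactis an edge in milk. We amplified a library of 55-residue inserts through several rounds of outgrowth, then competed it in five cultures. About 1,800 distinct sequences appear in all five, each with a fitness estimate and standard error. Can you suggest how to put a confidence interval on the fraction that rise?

Those rounds of outgrowth gave founders opportunities to produce near-identical mutants, which would then enter all five cultures together. Your 1,800 sequences may therefore represent considerably fewer independent draws, and counting them individually could give a biased, falsely precise rate. Check by clustering on edit distance with single linkage, choosing a cutoff where the groups hold steady. From each family, take the member with the smallest standard error. With k significantly rising representatives among n families, report k/n and its binomial interval as the share of detectable families outpacing the pool.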